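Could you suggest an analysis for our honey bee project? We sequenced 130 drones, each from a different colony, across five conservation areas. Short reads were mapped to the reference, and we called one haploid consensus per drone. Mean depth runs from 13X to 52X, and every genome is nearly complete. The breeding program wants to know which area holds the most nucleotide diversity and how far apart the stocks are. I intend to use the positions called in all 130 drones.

Choose drones by depth and tolerate missing calls. Shallow genomes look too reference-like even when nearly complete. Demanding calls in everyone can hide this while discarding most variation, because variable sites fail most often.

Plot depth against each drone's distance to the reference and to a fixed panel about equally related to all five stocks. Keep drones above where distance levels off. For each pair, divide differences by sites called in both, including invariant sites, then average within and between areas. Compare shallower drones only with similar-depth drones from one well-sampled area.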